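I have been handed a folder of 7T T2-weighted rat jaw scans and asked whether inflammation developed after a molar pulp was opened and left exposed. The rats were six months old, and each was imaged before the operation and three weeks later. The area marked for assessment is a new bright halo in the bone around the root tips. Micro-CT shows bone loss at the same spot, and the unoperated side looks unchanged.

Could this brightness be normal? I would worry about that in a young rat's pulp horn, which is routinely bright without inflammation. But my region is adult bone around the roots, and the halo was absent at baseline. Normal horn signal cannot explain it.

I will take the ordinary reading that new fluid signal with bone loss indicates a periapical inflammatory lesion. I will outline it across slices, calculate its volume, and compare it with baseline and the opposite side. Sections can establish which cells it contains.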